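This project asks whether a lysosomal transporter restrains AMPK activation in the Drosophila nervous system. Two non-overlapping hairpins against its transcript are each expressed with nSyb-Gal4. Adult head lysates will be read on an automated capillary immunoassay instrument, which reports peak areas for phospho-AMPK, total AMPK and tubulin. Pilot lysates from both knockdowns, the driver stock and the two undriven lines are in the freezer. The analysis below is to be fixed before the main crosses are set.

Only the knockdown groups in the pilot express a hairpin. Neuronal hairpin expression can itself lift head phospho-AMPK about two- to threefold, and a capillary instrument will register that change just as a blot would. Both hairpins could share this effect, so their agreement cannot establish specificity.

The main experiment will therefore add nSyb-Gal4 driving a luciferase hairpin, matched for background, vector, hairpin type and insertion site. Three driven hairpins against genes with no expected AMPK connection will show variation between lines. All groups, including parental controls, will be reared together and represented in every run.

The primary contrast will be each knockdown's normalized peak area divided by that of the luciferase group, tested directly and reported with a 95% confidence interval. Because evidence for the hairpin effect is limited, we will also estimate it locally as luciferase divided by driver-only, under both tubulin and total AMPK normalization.

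Increases within the control hairpins' range will be reported as unresolved. Increases clearly beyond it will proceed to confirmation by neuron-specific CRISPR.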